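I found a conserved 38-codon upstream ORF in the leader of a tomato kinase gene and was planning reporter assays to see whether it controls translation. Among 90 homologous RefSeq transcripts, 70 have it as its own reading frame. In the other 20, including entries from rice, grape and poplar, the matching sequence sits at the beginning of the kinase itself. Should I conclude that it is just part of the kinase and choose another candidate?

Keep it, and judge it by the fraction of transcripts that are fused. Genes with real regulatory uORFs can also make fused splice variants, amounting to about a quarter of homologous transcripts, even across distant lineages. Rejecting everything fused in both rice and grape would lose such regulators.

Count a homolog as fused when the uORF match lies inside its largest ORF, in any frame. With at least ten transcripts, calculate fused / (fused + separate). Yours is 20/90, or 0.22, below the plant cutoff of 0.3 that retains known peptide-dependent regulators. Protein fragments can score similarly, and support near the cutoff comes from one family, so call yours unresolved.

Check for conservation of the same peptide region in three orders and a median pairwise Ka/Ks below 0.5, using one sequence per order. Inspect protein records and splice variants too. Then compare reporters carrying the native leader and a version frameshifted across the conserved region, with the frame restored before the stop. Normalize to a co-transfected control and divide by normalized reporter mRNA. Higher mutant translation supports repression, while no change is inconclusive.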